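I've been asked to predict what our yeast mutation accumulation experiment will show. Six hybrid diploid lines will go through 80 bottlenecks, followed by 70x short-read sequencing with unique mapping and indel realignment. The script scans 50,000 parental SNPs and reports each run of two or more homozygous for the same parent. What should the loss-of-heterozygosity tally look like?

I notice that we'll ask the same question an enormous number of times, with no measure of how often we get a false yes. If true exceptions are few, routine noise can rival them. I'm reminded of fragment screens in crystallography, where loops that vary between crystals get flagged as binding events and bury the real ligands.

We have 300,000 genotypes, most presumably unchanged, and adjacent ones can go wrong together because they share reads. I expect real tracts plus an excess of tiny ones, which we could mistake for abundant gene conversion. I can't predict how large that excess will be.

Good coverage and careful alignment don't make tracts below ten SNPs trustworthy. Those with two or three are the most doubtful, probably owing to diploid miscalls. I'll tally only unmerged runs of ten or more, and mark the remainder unconfirmed. I'll also request sequencing of all four spores from a tetrad of each of several lines, then settle on the lowest cutoff from which every tested tract segregates 4:0.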